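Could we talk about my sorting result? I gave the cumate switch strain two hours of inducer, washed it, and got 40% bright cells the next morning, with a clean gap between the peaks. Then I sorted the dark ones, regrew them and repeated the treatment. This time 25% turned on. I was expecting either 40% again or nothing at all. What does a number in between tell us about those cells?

My best bet is that switching is partly chance and partly a heritable difference in responsiveness. Pure chance would give 40% again, and a fixed resistant group would give zero. Getting 25% suggests that many dark cells could switch but missed their opportunity, while your sort enriched for poor responders.

Those could be cells in a slowly fading physiological state, or cells with a mutated or lost circuit. If there were just two classes, responsive and permanently dead switches, your numbers would fit about 64% responsive cells originally, each with a 62.5% chance per pulse. A continuous spread of sensitivities fits just as well.

First, though, rule out a weaker second induction, since a two-hour pulse is sensitive to growth phase. Treat the sorted dark cells alongside the parent and a mock-sorted culture, in triplicate, at matched OD with the same cumate stock. Include uninduced and overnight-induced tubes. If growth tolerates it, also try two hours at five times the cumate, since a dose that suits continuous induction may be too low to flip poor responders in a short pulse.

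If all three cultures respond alike, it was day-to-day variation. If the dark population lags but catches up with longer or stronger induction, it is simply less sensitive, and recovery to 40% after several passages would point to a reversible state. If it plateaus low, streak it out, test a dozen colonies and sequence the circuit in any that never switch. Regrow some bright cells too, because reversion would mean your dark gate also caught cells that had switched back.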